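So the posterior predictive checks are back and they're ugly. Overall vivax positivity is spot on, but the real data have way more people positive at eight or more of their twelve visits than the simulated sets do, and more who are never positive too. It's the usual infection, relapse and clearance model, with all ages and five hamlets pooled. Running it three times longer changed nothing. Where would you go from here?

My best bet is that people differ in exposure more than the model allows. A shared infection rate can match the mean while missing both tails, and longer runs can't fix that. I'd work through these in order.

1. Let exposure vary. Add hamlet and age group as fixed effects on log force of infection, then a gamma or lognormal random effect per person. A non-centred lognormal with a half-normal(0, 1) prior on the log-scale SD is a reasonable start.

2. Check that relapses cluster. If everyone relapses at one background rate, make it depend on previous infection, ideally through a hypnozoite state that fills with inoculations and empties over time. Let people enter the study already carrying hypnozoites, and include any primaquine treatment.

3. Allow for immunity. Adults often have lower densities and test negative while infected, whereas children may stay detectable for longer. If an age pattern remains, let detection or clearance vary with age. Avoid individual effects on every rate, since positivity alone can barely separate them.

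Before refitting, split your existing check by hamlet and age. If whole groups sit above or below their predictions, covariates may be enough, while heavy tails within groups call for the random effect. Then plot the within-person correlation of residuals against time between visits. A plateau above zero suggests lasting differences between people, whereas a decay to zero points to relapse or slow clearance. Genotypes help too, if you have them: many unrelated clones in the frequent positives suggest exposure, and the same or related ones suggest persistence or relapse.

After each change, recheck both tails and run lengths, using each person's actual attended visits. Draw fresh random effects for those simulations, because reusing the fitted ones flatters the model, and cross-validate by leaving out whole people.

If there are still too many never positive, fall back on two or three latent risk classes, one essentially unexposed. Hold off quoting the current relapse and clearance rates, as both may move.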